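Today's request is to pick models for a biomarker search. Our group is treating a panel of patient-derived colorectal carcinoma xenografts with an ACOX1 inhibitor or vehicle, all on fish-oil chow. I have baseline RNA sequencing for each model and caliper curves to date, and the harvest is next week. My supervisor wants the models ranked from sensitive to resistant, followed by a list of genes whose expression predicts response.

The gene list can only be as good as the ranking. With this diet and drug, a tumor may lose much of its cancer and stay the same size, apparently because fluid, necrosis and maybe stroma take up the room. If I rank by volume, I could label a sensitive model resistant and then search for genes that explain my mistake. Whole weight probably has the same weakness.

I will therefore define response by viable cancer burden now, before looking at expression.

1. I will arrange for all arms to be harvested after the same time on treatment. Each tumor gets photographed, weighed, bisected, drained in a standard way and weighed again. The difference is its fluid.
2. I will request gently handled, complete paraffin cross-sections at a minimum of three evenly spaced levels, stained for pan-keratin, vimentin and nuclei, with H&E alongside.
3. I will have every section scanned edge to edge. This matters most, because choosing well-preserved fields would make responders resemble controls. Torn sections stay in, and I will tabulate tissue loss by model and arm.
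4. Using coded slides and fixed thresholds, I will measure keratin-positive cells that have intact nuclei and lie outside necrosis, since dead debris can still stain. I will mask skin, measure vimentin-positive, keratin-negative stroma separately, and check against hand annotations in each arm.
5. Viable fraction will be viable cancer area over all tissue area, counting necrosis and stroma but not tears or drained cavities. Multiplying by drained weight gives one burden per mouse, and I will report both factors.
6. Each model's score will be mean log burden on drug minus mean log burden on vehicle. The most negative scores rank as most sensitive, and these scores go into the expression analysis with their uncertainty.

How far size distorts response is not established. I will compare the two rankings and see whether fluid, necrosis or stroma accounts for any model that moves.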